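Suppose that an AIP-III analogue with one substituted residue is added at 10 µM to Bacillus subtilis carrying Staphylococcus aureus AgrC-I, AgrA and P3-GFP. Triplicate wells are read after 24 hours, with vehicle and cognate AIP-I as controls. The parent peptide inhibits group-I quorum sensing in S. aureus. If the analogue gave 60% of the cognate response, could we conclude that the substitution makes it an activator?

The proposed comparison changes two things, the molecule and the cell housing its receptor. Since a receptor in foreign surroundings can answer differently to an unchanged molecule, the chemistry may get credit for what the host did.

That danger is real here. For reasons still unknown, unmodified AIP-III gives about 70% activation in this receiver. A score of 60% is thus compatible with a substitution that changes nothing, and the conclusion does not follow. Nor need the rise be large, since basal AgrA activity can hold the full response to about twice vehicle.

Neither the sign nor the magnitude can be carried back to S. aureus untested. Titrate parent and analogue side by side, both alone and against AIP-I. Call a peptide that raises signal alone but lowers it in competition a partial agonist in this receiver. Claim a switch only if an S. aureus reporter shows one.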